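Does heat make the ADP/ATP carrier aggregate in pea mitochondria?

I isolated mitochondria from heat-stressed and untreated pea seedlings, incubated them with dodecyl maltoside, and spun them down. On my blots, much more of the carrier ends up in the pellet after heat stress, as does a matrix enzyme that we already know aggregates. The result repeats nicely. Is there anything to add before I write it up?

Your carrier spans the membrane, unlike your matrix enzyme, so it may pellet after mild extraction without forming resistant aggregates. Split each detergent lysate and sonicate half before spinning, starting with eight 5-second pulses on ice. Centrifuge both halves at 20,000 × g for 15 minutes at 4°C, then compare pellet/(pellet + supernatant) using equivalent loads. If the heat-induced excess survives, aggregation is supported. If it disperses while your enzyme stays pelleted, report detergent-insoluble but sonication-sensitive material. Evidence here is limited, so verify that your settings extract unaffected pea membrane and matrix proteins.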